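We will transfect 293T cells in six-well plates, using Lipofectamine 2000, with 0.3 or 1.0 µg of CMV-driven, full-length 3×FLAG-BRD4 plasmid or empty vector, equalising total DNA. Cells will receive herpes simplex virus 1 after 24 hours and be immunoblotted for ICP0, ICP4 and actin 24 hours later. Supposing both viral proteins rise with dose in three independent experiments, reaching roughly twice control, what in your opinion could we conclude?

The lipid and DNA do more than deliver BRD4. Cationic complexes stress cells and alter their surfaces, which could affect HSV-1 entry, while foreign DNA can provoke antiviral signalling. However, total DNA is equalised, so with the same amount of Lipofectamine these effects are shared by every well. In addition, 293T cells have very weak cGAS-STING signalling. Neither effect is likely to produce a graded twofold difference.

The empty vector is not entirely inert either. Being smaller, it supplies more CMV promoters per microgram, and these could compete with viral promoters for transcription factors. Replacing it with BRD4 plasmid would then relieve some competition. Yet promoter numbers would differ only roughly twofold at most, and viral expression would have to be almost inversely proportional to that load to explain the result. That is unlikely for immediate-early genes driven by incoming VP16.

The tag and construct also deserve consideration, since a protein as large as BRD4 might express poorly or fail to reach the nucleus. A small FLAG tag should leave its localisation signals intact, however, and 293T cells express CMV constructs efficiently. Poor expression, like the presence of untransfected cells, would chiefly shrink an effect and would not explain a reproducible rise with dose. A FLAG blot of the same lysates would document full-length expression.

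The reasonable conclusion is that BRD4 overexpression increases ICP0 and ICP4 accumulation in infected 293T cells in a dose-dependent manner, reaching about twofold at 24 hours. This supports a positive influence of BRD4 on HSV-1 protein expression. Because that time point includes genome replication and possibly further spread, it does not establish direct action at the two promoters, and claims about infectious yield or a requirement for endogenous BRD4 would need titration and depletion respectively.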